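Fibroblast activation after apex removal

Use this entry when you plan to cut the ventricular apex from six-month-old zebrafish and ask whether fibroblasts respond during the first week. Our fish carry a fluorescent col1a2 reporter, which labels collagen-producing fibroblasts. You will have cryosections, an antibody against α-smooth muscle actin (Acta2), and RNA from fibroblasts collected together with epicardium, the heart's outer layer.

1. Collect hearts on days three and seven, with uninjured controls to set the baseline.
2. Count reporter-positive cells. Their numbers rise in resected adult zebrafish hearts without detectable Acta2 induction, so the antibody alone misses the response.
3. Measure the activation genes postnb and fn1a/b in the epicardial/fibroblast RNA, because they rise strongly after this injury.
4. Co-label any non-vascular Acta2-positive cells with the reporter before calling them fibroblasts, since Acta2 does not establish identity.
5. Score activation from steps 2 and 3, even when Acta2 stays flat.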